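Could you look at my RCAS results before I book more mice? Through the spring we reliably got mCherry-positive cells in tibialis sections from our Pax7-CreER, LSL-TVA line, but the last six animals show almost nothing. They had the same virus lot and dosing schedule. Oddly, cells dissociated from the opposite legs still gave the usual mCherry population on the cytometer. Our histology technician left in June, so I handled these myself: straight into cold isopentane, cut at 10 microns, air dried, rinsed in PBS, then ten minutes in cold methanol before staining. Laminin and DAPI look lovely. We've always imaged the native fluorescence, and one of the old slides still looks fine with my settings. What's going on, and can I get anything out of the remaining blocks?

Your likeliest problem is that the mCherry is washing out of unfixed sections. Freezing ruptures membranes, so soluble protein escapes into the PBS, and methanol then quenches much of what remains. The cytometry shows that infection worked, and the old slide clears the microscope. Your technician probably fixed the muscles before freezing, so check the spring records.

The blocks may well be usable. Compare these on adjacent sections, ideally alongside a spring block:

- Put freshly cut sections immediately into 4% PFA for 10 minutes, with no drying, prior rinse or methanol.
- Fix the same way, then stain with anti-RFP or anti-mCherry and a far-red secondary, choosing a different host from your laminin antibody. This is your best bet.
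- If the signal is smeared, fix with formaldehyde vapor in a sealed container before any liquid touches the slide, since leakage begins on thawing.

If those fail, thaw a piece of one block directly in cold PFA, then cryoprotect and refreeze, accepting poorer morphology. Slides already rinsed are unlikely to recover.

For future animals, fix in 2% PFA for two to four hours at 4°C, sink in 15% then 30% sucrose, and freeze in OCT. Pax7 staining may then need heat retrieval, which destroys native fluorescence, so keep the antibody handy. I'd hold the booking until you've run the section test.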